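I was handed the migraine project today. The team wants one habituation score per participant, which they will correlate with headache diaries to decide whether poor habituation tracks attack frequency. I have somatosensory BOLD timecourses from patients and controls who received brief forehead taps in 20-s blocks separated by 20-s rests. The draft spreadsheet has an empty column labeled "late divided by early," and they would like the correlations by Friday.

Before correlating anything, I need to know what that ratio contains. Each tap's undershoot drags down the responses after it, so the plateau suffers far more than the first peak. Someone with shallow undershoots would score as a poor habituator despite habituating normally. I could end up linking headaches to a vascular trait.

So I need the rest periods too. I'll take percent change from the last 4 s before onset, check that this baseline has settled, and extract the transient (4–6 s), sustained (12–20 s) and offset (26–30 s) means, verifying those windows on everyone's pooled trace.

Next I'll compare patients with controls on all three and on the decline, then see whether any plateau gap survives matching on offset. For the diaries, I'll extend the same logic and fit sustained ~ attack frequency + transient + offset.

If the association persists, habituation is a more credible reading. If it disappears, I can't claim habituation, although adjustment might have removed a shared cause. This reasoning has had little testing, so I'll send both estimates with confidence intervals.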